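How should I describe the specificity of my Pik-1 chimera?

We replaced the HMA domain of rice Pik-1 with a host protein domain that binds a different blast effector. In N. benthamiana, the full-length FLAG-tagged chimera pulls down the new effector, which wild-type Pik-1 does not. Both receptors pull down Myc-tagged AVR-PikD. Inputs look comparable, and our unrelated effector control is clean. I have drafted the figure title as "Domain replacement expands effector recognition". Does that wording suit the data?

It goes beyond them. Your beads collect anything associated with any part of Pik-1, and AVR-PikD can stay with the receptor even when the HMA is gone. A complete change of specificity could give exactly your blot.

Join the coiled-coil region to the NB-ARC to make an HMA deletion. Run it beside the wild type and chimera, testing each with both effectors at matched levels. Your unrelated effector cannot tell you where AVR-PikD sits.

Then base the title on activation. Coexpress the chimera with Pik-2 and each effector and score cell death, also leaving out effector and helper in turn. Try another Pik-2 allele if you see autoactivity. Check both effectors against the purified replacement domain by calorimetry too.

Should AVR-PikD come down with the deletion while neither binding the new domain nor activating the chimera, call it unproductive association. Provided the new effector binds and activates, write "switches". Write "expands" only if both trigger death. Avoid naming a second binding site, because the position and directness of this association remain unsettled.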